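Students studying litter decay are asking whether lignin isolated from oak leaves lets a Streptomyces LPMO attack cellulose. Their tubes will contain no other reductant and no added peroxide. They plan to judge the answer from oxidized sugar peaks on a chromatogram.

Peaks require electrons, which apparently travel on soluble phenolics that lignin replaces poorly. Soaked, washed lignin therefore yields only traces. Even without washing, a day's warm wait with cellulose can shrink the peaks, so premixing could disguise a useful donor. It follows that you should keep lignin dry, then add it together with cellulose, buffer and enzyme, discarding nothing. Evidence is slight and laboratories disagree, so check replicate held and fresh mixtures after equal time with enzyme. Permit waiting only if the blank-corrected held-to-fresh peak ratio is near or above one.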